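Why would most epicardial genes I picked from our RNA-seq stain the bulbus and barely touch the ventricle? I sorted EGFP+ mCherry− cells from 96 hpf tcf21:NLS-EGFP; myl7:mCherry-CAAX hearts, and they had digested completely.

My best bet is that your mCherry-negative gate removed much of the ventricular epicardium. With these reporters at 96 hpf, some ventricular epicardial cells are weakly mCherry-positive in the intact heart, for reasons that are unclear, so they read as red even as fully digested singlets. Excluding them probably enriched your library for bulbus epicardium, which general epicardial markers wouldn't reveal because both regions express them.

Two other causes are worth considering. The bulbus may simply contribute a large share of the tcf21+ cells at 96 hpf, and ranking genes against cardiomyocytes or whole heart could favor their markers. Alternatively, your staining may miss the thin ventricular layer while picking up the denser bulbar cells. Count EGFP+ nuclei in each region in a few confocal stacks, and run a tcf21 probe alongside your candidates. If tcf21 also barely stains the ventricle, switch to HCR on dissected hearts. If it stains well, your genes probably are bulbus-biased.

The quickest check is to reopen your sort files and plot mCherry for all live EGFP+ singlets. Look for a dim red shoulder outside your gate, ideally against hearts carrying only tcf21:NLS-EGFP. Locate the dim red cells in your stacks, using single optical sections to separate them from the myocardium beneath. Then sort some of those events onto a coverslip. Keep single cells with a green nucleus and faint or patchy red, whereas a doublet will include a whole cardiomyocyte.

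Next time, gate on EGFP, singlets and viability, and collect the red-negative and red-dim cells separately, excluding only the cardiomyocyte-bright events. Before sequencing, run qPCR for tcf21, tbx18 and a few of your bulbus hits. If the gate is responsible, both fractions should be epicardial, with your hits enriched in the negative one. Don't reject the dim fraction for some myl7 RNA alone, provided it is well below the level in sorted cardiomyocytes.

If the fractions look alike, or you need ventricle only, cut off the bulbus before digesting, or use scRNA-seq to separate the populations. Keep your current data, but describe it as tcf21+ epicardium that is probably enriched for outflow tract and only partly represents the ventricle.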